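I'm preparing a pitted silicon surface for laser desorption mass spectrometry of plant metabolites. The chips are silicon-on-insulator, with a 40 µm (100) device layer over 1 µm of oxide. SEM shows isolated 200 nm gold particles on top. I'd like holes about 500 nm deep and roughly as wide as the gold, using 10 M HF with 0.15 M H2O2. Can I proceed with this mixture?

Yes, that mixture is a sensible starting point. Peroxide near 0.15 M becomes troublesome when the silicon above the oxide is only a dozen or so nanometers thick. Large particles can then run sideways and leave long slits, probably because they cannot advance downward. Your device layer is 40 µm thick, so the holes will end more than 39 µm above the oxide. It will behave as bulk silicon.

Use the standard check, [HF]/([HF] + [H2O2]). Here it is 10/10.15, or about 0.985, which falls in the HF-rich range above 0.7 normally chosen for straight pores.

Mix the solution on the day, and observe all HF safety procedures, because absorption through skin can kill. Treat a few offcuts for different durations, starting around 30, 60 and 120 seconds. After rinsing and drying, cleave them and check hole depth and straightness by SEM. Adjust the duration until the depth is near 500 nm, then process the remaining chips identically. The particles should sink into the silicon and leave holes close to their own diameter.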